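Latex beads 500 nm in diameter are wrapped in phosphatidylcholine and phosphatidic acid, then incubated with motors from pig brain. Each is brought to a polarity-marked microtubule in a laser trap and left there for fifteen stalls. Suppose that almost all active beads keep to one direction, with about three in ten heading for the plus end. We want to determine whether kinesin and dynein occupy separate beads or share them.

A motor can pull only if it can reach the microtubule, and on a bead this size that confines it to about 8% of the surface. The total area is π(0.5 µm)², or 0.79 µm², giving a contact patch of A ≈ 0.063 µm².

Could diffusion bring the other motors into play? With a diffusion coefficient D of 1.4 µm²/s, a visitor stays for roughly A/(4D), or 11 ms, while binding takes hundreds of milliseconds or more. Engaged motors and the coverslip probably hinder rotation as well. These mechanisms are uncertain, but direction does tend to persist within a placement. Fifteen stalls thus provide about one observation, and shared beads can look just like separate populations.

To distinguish the two, we must draw a fresh orientation.

1. Record several stalls, allowing about 45 seconds for activity.
2. Withdraw the bead from both microtubule and coverslip.
3. Release it from the trap for a moment, following it by eye as it tumbles.
4. Recapture it and record on the original microtubule.

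Now let p be the probability that a bead with both motors goes plus-ward on a placement. Our starting estimate is 0.3. For similar beads and independent placements, plus followed by minus has probability 0.3 × 0.7, as does the opposite order. Universal sharing therefore predicts that 2p(1−p) = 42% will reverse on one retest. Complete separation predicts none.

For an individual bead, we miss dynein if all n active placements go plus-ward, and miss kinesin if all go minus-ward. The total risk is 0.3ⁿ + 0.7ⁿ, which first falls below 5% at n = 9. We accordingly repeat steps 2 to 4 until clear stalls have appeared each way, establishing both motors, or nine active placements agree, supporting a single type.

Diameter must stay fixed because it affects spontaneous reversal. As a separate check, ciliobrevin should turn shared beads plus-ward while leaving them motile.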